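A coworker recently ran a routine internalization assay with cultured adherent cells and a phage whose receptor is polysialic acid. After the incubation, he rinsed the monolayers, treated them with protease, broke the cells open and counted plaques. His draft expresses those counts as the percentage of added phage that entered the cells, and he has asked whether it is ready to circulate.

The telling detail is that the receptor is known and can be bought in soluble form. That allows him to remove surface phage without having to kill it. Proteases inactivate this phage only partly, so his percentage may include many particles that never entered. Acid is no sure remedy, since it can alter the cells and still leave phage bound.

For a repeat in 24-well plates, he should begin with two washes in culture medium. Next comes the decisive part, which is three incubations of five minutes, each in fresh medium with 1 mg/mL polysialic acid, at 37 °C under 5% CO₂. Five PBS washes then remove the freed phage. Wells intended for imaging go into 4% paraformaldehyde at this stage.

The remaining cells are briefly trypsinized, moved to tubes, centrifuged for four minutes at 400 × g and washed twice in PBS. He should resuspend them in 0.5 mL of lysis buffer (2% sodium deoxycholate, 10 mM Tris-HCl, 2 mM EDTA, pH 8.0) for one hour at room temperature, with ten seconds of vortexing at either end. Each assay also needs matched cells handled identically but left unlysed. Titering both in plaque-forming units (PFU) gives internalized PFU = lysed PFU − unlysed PFU.

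A large unlysed fraction makes that difference untrustworthy and calls for extra competitor or extra incubations. The procedure has little validation across systems, so three checks are worthwhile. Fluorescent phage should persist in vesicles but disappear from the cell outline, cells exposed at 4 °C should yield only background after stripping, and free phage should keep its titer through an hour in lysis buffer.

Finally, his draft should acknowledge that stripping allows another fifteen minutes of possible uptake, which blurs short exposures, and that long exposures miss any phage the cells have already inactivated.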